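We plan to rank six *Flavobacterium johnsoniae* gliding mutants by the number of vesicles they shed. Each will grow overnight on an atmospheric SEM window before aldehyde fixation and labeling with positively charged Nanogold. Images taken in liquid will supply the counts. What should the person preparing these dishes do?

1. Allow an extra night for modified NCMIR counterstaining. Gold alone displays cells sharply but leaves shed vesicles indistinct, so it can't support this ranking.
2. Label fixed cells with 6 µM Nanogold (20 minutes) and enhance (10 minutes) to outline them. Work in the hood at room temperature, rinsing between treatments with double-distilled water.
3. Wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4.
4. Complete this whole sequence, which makes vesicles countable: 2% osmium tetroxide plus 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C), and 0.4% lead citrate (2 minutes).
5. Image under glucose solution, because it scavenges radicals.
6. Validate low counts using a known heavy shedder, with and without counterstain, and stained medium. Use negative-stain TEM if the medium shows particles or neither preparation shows vesicles.
7. Rank the counterstained mutants by vesicles per cell and per area, noting that only material near the window registers.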